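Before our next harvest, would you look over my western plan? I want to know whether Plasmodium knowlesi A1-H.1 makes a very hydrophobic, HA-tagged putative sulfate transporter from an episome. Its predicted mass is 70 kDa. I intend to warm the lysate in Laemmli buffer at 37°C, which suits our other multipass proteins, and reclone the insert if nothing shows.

A band appears only when a protein survives sample preparation, enters the gel and transfers, so an empty lane need not mean failed expression. In your system, a very hydrophobic protein can go undetected after 37°C treatment and still show after room-temperature incubation, although other multipass proteins tolerate the warmth. The basis is practical experience of a single protein, with no side-by-side test, but an extra aliquot costs far less than recloning.

Make the lysate with protease inhibitors and digest it with DNase I for 30 minutes at 37°C before adding any sample buffer, since DNA makes unheated samples viscous. Reserve some and run your usual blot. If the band is there, keep that protocol.

If it is missing, mix the reserve with an equal volume of 2X Laemmli buffer and leave it at room temperature, starting with 45 minutes. Load it beside untagged parasites. Membrane proteins can run about a fifth small, so search for faint bands down to around 56 kDa. Hold the recloning until you have read that room-temperature lane.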